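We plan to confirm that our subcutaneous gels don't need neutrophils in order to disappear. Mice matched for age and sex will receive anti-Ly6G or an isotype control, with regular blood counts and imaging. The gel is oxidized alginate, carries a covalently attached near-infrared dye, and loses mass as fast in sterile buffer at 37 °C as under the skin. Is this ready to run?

Most people would ask whether dye could simply diffuse out of an intact gel, but yours is bound to the polymer.

A subtler issue is that depletion seldom removes everyone, and stragglers can sustain the activity you hoped to stop. Hyaluronic acid degrades almost normally after antibody treatment, probably because a few neutrophils make enough oxidant. There you would need oxidase-deficient hosts and ablation with recovery before dismissing them.

For stragglers to mislead you, however, the breakdown must depend on cells. Oxidized alginate degrades by hydrolysis, and yours reaches its full rate with no cells present. Water already accounts for the loss.

Go ahead as written. Normalize each implant's fluorescence to an early baseline, compare times to half signal, and read matching curves as confirmation that this gel doesn't need neutrophils.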